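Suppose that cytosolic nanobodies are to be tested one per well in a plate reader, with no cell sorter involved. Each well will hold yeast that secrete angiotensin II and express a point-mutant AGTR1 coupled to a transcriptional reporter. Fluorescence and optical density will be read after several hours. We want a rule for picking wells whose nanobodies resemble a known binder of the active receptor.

Roughly, fluorescence equals cell density times surface receptors per cell times accumulated signal per receptor. Pocket competition lowers the last factor, but a binder can also increase surface receptor or agonist occupancy, so binding alone cannot fix the sign. Active-state nanobodies lift this mutant's stimulated output about two- to tenfold or more, possibly through chaperoning, whereas one suppresses adenosine A2A signaling.

Therefore calculate R, the known binder's background-subtracted fluorescence per density divided by an irrelevant nanobody's, at zero, intermediate and maximal agonist. Pick bright wells if stimulated R exceeds one, dim wells if it falls below, and both if unresolved.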